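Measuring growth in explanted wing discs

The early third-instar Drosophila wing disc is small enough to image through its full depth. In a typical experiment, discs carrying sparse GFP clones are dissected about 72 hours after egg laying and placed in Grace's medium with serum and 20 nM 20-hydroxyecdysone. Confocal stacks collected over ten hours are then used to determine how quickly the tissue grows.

Supplement this medium with adenosine deaminase (ADA) at about 8.3 ng/ml. The standard recipe was developed mainly for older discs, and young ones can slow down while looking intact. Extracellular adenosine can inhibit fly cell proliferation, and larvae normally remove it with secreted deaminases. Before attributing a plateau to missing insulin or an intrinsic limit, culture siblings with ADA or vehicle from dissection and compare late volume growth and mitoses. This check matters because support for ADA is qualitative. The juvenile hormone analogue methoprene reportedly gives no benefit.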